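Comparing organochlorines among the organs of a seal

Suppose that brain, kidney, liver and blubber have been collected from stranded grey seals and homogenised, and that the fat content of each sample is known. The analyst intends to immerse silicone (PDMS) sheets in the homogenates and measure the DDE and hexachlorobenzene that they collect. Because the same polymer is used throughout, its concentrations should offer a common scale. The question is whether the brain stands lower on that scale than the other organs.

A sheet's extract contains both the contaminant dissolved in the polymer and the contaminant carried in by absorbed lipid. The second contribution differs between organs, often twofold or more, and tissue fat content does not predict it. Expect a sheet to gain roughly 0.3% in brain but 0.6% in the leaner kidney. Scaling by fat content would put these organs in the wrong order, while a common factor would miss the difference. Every sheet therefore needs its own correction.

1. Clean sheets 125–350 µm thick with solvent, dry them and record each initial mass, m. Use a microbalance, since 100 mg of silicone may gain just 0.3 mg.
2. Provide enough homogenate that the sheets remove less than 5% of the contaminant. Include replicates, procedural blanks and more than one thickness.
3. Expose at 4 °C. Allow two to three days without mixing in oily blubber. In lean tissue, allow seven to nine days and move the sheets eight to ten times daily.
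4. Wipe each sheet, rinse it briefly with water, dry it and weigh it again. Divide the increase by m to obtain f.
5. Extract the sheet and determine the blank-corrected analyte amount, A.
6. Calculate the polymer concentration as C = A / [m(1 + Kf)], where K is the lipid/PDMS partition coefficient. A compound-specific value is best, and 23 is a rough substitute. K × C gives the equilibrium concentration on a lipid basis.
7. Confirm equilibrium by checking that C agrees across thicknesses. Then compare organs within each seal, both corrected and uncorrected.

Omitting the correction adds about 7% in brain, 15% in kidney and almost 30% where the gain reaches 1.2%, as it may in liver or blubber. Small contrasts between organs are consequently the most vulnerable.

The evidence for the size of the brain–kidney difference is thin, and an individual animal may reverse it. Weight gain is also only a proxy for lipid. Judge it against the blanks and replicates, especially in brain, and measure it anew for any other species, polymer or temperature.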